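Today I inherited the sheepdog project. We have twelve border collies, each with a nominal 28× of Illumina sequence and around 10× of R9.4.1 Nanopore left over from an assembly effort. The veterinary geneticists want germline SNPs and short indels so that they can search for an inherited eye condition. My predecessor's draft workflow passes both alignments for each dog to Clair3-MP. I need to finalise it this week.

Before anything runs, I will measure aligned depth per platform for every dog, because that decides whether the long reads belong in the call. Any dog under roughly 15× Illumina should benefit from both. Those really near 28× get Illumina-only calls.

The draft assumes that extra reads are harmless. But ten noisy reads over a homopolymer can suggest several different lengths, and that confuses a network even when it was trained on such coverage. I could end up with two or three times the error, especially among the indels we hope to search. I would reconsider with nearly 30× Nanopore, if SNPs or a duplicated locus became the focus.

This guidance comes from human data, and findings vary across labs, so I need a canine check. I will look for a dog with independently established genotypes that was not used in training, match its depths to ours, and run each platform alone and both together. For each variant type, I will divide the joint 1 − F1 by the better single-platform value. Only a ratio below one would justify the draft.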